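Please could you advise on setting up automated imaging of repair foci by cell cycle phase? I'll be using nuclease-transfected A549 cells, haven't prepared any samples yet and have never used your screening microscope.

Start with one small pilot plate, and book a training session before seeding so we can confirm the plate type, objectives and filters.

Seed about 8,000 A549 cells per well in a black, optical-bottom 96-well plate and transfect the next day, aiming for 70% confluence at fixation so nuclei separate cleanly. Include triplicate untreated, mock or inactive nuclease, active nuclease and positive control wells (10 µM etoposide for an hour works). Try 2, 6 and 24 hours for mRNA or protein delivery, or 24 and 48 for plasmid, seeding fewer cells for the longest time. If you plan to score RPA at rDNA breaks, compare phases as soon as all are damaged and S/G2 cells show RPA, since G1 cells can catch up within hours and hide the difference.

Add 10 µM EdU for the last 30 minutes, then fix in 4% formaldehyde for 15 minutes. Permeabilise, do the click reaction, and stain for γH2AX or 53BP1 plus DAPI. Total DAPI intensity against EdU separates G1, S and G2, while Cyclin A is simpler if G1 versus S/G2 is enough. Use the spare channel to identify transfected cells, ideally by antibody, since click chemistry quenches GFP.

Bring the plate in PBS, with a plate map and single-stain controls. We'd start at 40x with autofocus and a short stack, collecting about 1,000 cells per well at fixed exposures, then set foci detection on your controls. Let us know how many cuts you expect, because one or two foci per nucleus need more cells to distinguish from background.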